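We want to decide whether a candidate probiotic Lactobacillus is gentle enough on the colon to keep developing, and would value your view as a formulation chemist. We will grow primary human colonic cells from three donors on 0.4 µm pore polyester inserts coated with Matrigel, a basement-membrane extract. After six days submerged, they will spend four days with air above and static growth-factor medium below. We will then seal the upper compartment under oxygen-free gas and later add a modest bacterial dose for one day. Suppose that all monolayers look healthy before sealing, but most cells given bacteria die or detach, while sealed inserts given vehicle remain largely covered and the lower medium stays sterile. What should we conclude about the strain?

The vehicle inserts survived, so adding bacteria contributed to the damage, but the question is whether the same thing would happen in a colon. Invasion through the insert is not supported, although sterile lower medium says little, because 0.4 µm pores retain lactobacilli. Digestion of the Matrigel could loosen cells, but the coating lies beneath an initially intact sheet, making that an unlikely first event.

Sealing removes the oxygen supply that the cells used for four days. Oxygen must then diffuse through static medium holding only about 0.2 mM, which may barely meet a monolayer's demand. The controls show that this alone does not strip the inserts, but coverage does not establish health. Cells short of oxygen rely on glycolysis and must export their own lactate and protons, leaving less reserve for another stress.

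Meanwhile, the bacteria and their products accumulate above them. With doubling every one to two hours, a modest dose can grow more than a thousandfold in a day, until nutrients or acidity stop it. Fermentation yields up to two lactic acid molecules per glucose, so an illustrative 15 mM glucose could give 30 mM acid, with more sugar diffusing up from below. That could overwhelm ordinary buffering in a small volume. As pH falls, more lactic acid enters cells in its uncharged form, while the bacteria also compete for the glucose those cells need. Vehicle inserts experience none of this. A living colon, by contrast, has blood flow, bicarbonate secretion, moving contents and other microbes that consume lactate, so a harmless strain could plausibly kill this culture.

The result does not yet show that the strain is harsh on the colon, and it should not be dropped on this evidence. Acid accumulation over oxygen-limited cells is the likeliest explanation, though unproven. Repeat the exposure with buffered, regularly renewed upper fluid at verified pH, alongside a well-tolerated Lactobacillus at matched density. Damage confined to the candidate would then count against it.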